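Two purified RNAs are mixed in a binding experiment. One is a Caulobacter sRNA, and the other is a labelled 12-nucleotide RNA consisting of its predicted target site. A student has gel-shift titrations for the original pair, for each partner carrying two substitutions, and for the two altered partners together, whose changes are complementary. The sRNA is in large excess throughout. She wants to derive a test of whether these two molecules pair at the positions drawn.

Start by counting duplexes. On a full leader, one sRNA segment may bind two sites, so a single repair can leave a contact broken. This target has room for only one, so ordinary compensation applies.

Mass action gives Kd = [S][T]/[ST], where S is free sRNA and T is free target. With sRNA in excess, [S] approximates its total concentration, and the bound fraction is [S]/(Kd + [S]). Fit all four titrations. Mismatches weaken pairing, so either alteration alone should raise Kd, while both together should bring it back down. That pattern supports the drawn duplex.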